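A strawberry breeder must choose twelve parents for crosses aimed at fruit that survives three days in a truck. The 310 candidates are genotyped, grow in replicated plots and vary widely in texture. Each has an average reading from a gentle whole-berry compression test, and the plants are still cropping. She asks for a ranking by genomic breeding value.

Before ranking anything, have jointly trained assessors score freshly picked ripe berries from 1 to 9 twice, once for skin strength by thumb rub and once for flesh firmness by gentle squeeze.

To see why, suppose a compression reading is C = aS + bF + N, where S is skin, F is flesh, a and b are positive weights, and N collects size, turgor and error. An allele changing skin by s and flesh by f shifts C by as + bf. Opposite effects can therefore cancel, while environmental variation in N dilutes what remains. Parents ranked on C may be ranked largely on noise, whereas coarse scores of S and F retain both effects.

This explanation is untested and the evidence for hand scoring is narrow, so check it in these candidates. Fit each trait with genotype fixed and picking date and assessor random. Compare heritabilities, and correlate genomic predictions with held-out adjusted means over about 100 random 80:20 splits. Unless compression equals the scores on both criteria, choose the twelve parents on their separate skin and flesh breeding values.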